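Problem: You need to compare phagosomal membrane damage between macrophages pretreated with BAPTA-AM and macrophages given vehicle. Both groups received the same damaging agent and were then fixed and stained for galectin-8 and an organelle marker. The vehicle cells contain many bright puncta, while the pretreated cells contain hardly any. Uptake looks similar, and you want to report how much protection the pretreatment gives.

Measure damage with galectin-3, and score galectin-8 separately as a cellular response. Galectin-8 recruitment can require local Ca²⁺ leakage, so BAPTA-AM can erase the puncta while damage persists or worsens. Neither background subtraction nor normalisation recovers that signal. Galectin-3 recruitment survives chelation.

1. Run vehicle, BAPTA-AM and equimolar EGTA-AM, a slower chelator, each with and without injury. Choose conditions giving a clear, unsaturated galectin-3 response in vehicle.
2. Co-stain both galectins and the organelle marker, and segment each channel independently.
3. Count all galectin-3-positive compartments per cell. Subtract each arm's uninjured mean from its injured mean, and compare these differences, paired by independent experiment.
4. Report the fraction of those compartments carrying galectin-8. Never pool the markers.

If galectin-3 holds or rises while galectin-8 falls, suspect failed recruitment. If both fall, confirm protection by measuring release of preloaded dextran. Use dextran for small lesions too, because galectin-3 favours extensive damage.

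Evidence for this dependence is limited to immunostained macrophage phagosomes damaged by bacteria, and off-target chelator effects remain possible. Co-staining tests whether it affects your system.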